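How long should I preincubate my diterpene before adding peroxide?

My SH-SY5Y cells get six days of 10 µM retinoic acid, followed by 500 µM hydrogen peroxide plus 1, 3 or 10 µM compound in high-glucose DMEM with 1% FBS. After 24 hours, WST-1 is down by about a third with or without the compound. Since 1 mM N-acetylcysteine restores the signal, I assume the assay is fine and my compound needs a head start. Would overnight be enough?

Try changing the medium before the timing. Low-serum DMEM can hide protection that appears in Neurobasal with no preincubation at all. N-acetylcysteine rescues in both, so your control does not settle this.

The day before treatment, put half your wells into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Run the rest in your current medium. Titrate peroxide separately, since your dose could cause roughly twice the loss in Neurobasal, and include doses giving matched injury. Check the diterpene's toxicity in each medium too.

Next, add a tighter concentration series together with peroxide for 24 hours. Keep N-acetylcysteine and add 5 µM carnosic acid as a medium-sensitive reference. Measure WST-1 and LDH with cell-free controls. Within each medium, compute 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals, then test the compound-by-medium interaction.

The effect is documented for just one compound and its cause is unknown, so yours may still fail. If carnosic acid also fails in Neurobasal, check its stock and your injury level first.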